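A drug sensitivity assay is supposed to show how badly a parasite needs the process being blocked. Fosmidomycin shuts down the malaria parasite's production of isoprenoid lipids, yet looks weaker in medium containing human plasma. The parasite imports a replacement, and the growth curve cannot distinguish imported from homemade.

A protein blot can be equally undiscerning. On blood vessel cells grown in serum, both plasmin and a second enzyme trim the protein annexin A2 to about the same length. Blocking plasmin may barely alter the picture. In both assays, an understudy keeps the performance going.

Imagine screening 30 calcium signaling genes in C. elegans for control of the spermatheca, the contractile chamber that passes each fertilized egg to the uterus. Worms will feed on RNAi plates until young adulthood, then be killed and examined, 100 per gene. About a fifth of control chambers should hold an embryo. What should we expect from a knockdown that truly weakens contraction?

This census also reports a result while ignoring who did the work, and wherever work can be handed over, damage looks smaller than it is. Contraction here matches lipid production or plasmin. The understudy may be the body wall muscle, pressing on the chamber as the worm travels. Severe defects should raise occupancy, but others could stay near a fifth and be written off.

A knockdown with just such a normal score can fail most transits in immobilized worms. How often is unknown, since the evidence comes from a single gene, and mounting itself might be responsible.

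Use high occupancy to promote genes, then, and film before rejecting any. Hold live young adults on 5% agarose with 0.05 µm beads, record first ovulations at one frame per second for up to 30 minutes, and compare failures and timings with mounted controls. List every unfilmed negative as unresolved.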